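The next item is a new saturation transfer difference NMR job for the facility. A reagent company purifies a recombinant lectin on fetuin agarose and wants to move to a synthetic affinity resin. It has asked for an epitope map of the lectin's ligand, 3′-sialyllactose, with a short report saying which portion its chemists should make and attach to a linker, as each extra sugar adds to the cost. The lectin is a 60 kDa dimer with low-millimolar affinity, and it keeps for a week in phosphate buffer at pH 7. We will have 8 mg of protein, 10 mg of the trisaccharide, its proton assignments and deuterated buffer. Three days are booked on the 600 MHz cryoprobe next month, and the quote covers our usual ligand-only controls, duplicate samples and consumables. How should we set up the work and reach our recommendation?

We have plenty of material, since a 0.55 mL sample with 20 µM dimer and 2 mM ligand uses about 0.7 mg of each. Low-millimolar binding should give fast exchange, 60 kDa is enough for saturation transfer, and three days fits within the protein's lifetime. Our ligand-only controls will catch direct irradiation.

But will the ligand still be a trisaccharide after hours with this preparation? Fetuin is heavily sialylated, so the column could enrich a sialidase along with the lectin. That depends on the expression host and may well not happen, but a trace could split our ligand into sialic acid and lactose. The ligand-only tube would stay intact and the duplicates would agree. Released lactose would overlap many of the parent's signals and dilute their apparent enhancement, so we might wrongly tell the chemists that galactose and glucose are dispensable. Fortunately, cleavage is easy to see, because the sialic acid equatorial H3 signal near 2.75 ppm gives way to one near 2.2 ppm.

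Even with intact ligand, our map reports closeness to protein protons. A weakly enhanced sugar might still supply a hydrogen bond or hold its neighbour in position, and with affinity already this low, the resin could tolerate little loss.

We should therefore incubate one mixture overnight before the booking and compare proton spectra, repeating that check around each STD run and asking for further purification if cleavage appears. We can then record duplicate build-up curves from about 0.5 to 4 seconds and map the initial slopes of resolved signals. We will recommend the smallest fragment covering the strong contacts, with the linker at the least enhanced end, provided a purchased sample of that fragment, as the appropriate methyl glycoside, competes comparably with the trisaccharide. Failing that, we advise keeping all three sugars.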